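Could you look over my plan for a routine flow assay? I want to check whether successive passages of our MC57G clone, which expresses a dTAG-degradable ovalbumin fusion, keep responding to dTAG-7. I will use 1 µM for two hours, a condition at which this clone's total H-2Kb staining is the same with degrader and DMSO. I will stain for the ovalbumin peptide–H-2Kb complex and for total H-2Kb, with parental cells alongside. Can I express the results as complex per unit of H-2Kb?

Yes, use the ratio. Dividing by the presenting allotype causes trouble when the degrader moves that allotype too. This happens in BMC-2 macrophages, where destroying a model antigen raises total surface H-2Kb, so the ratio shrinks the induction by the total's own fold increase. Your clone's total is unchanged at the dose and time you will use, which makes it a sound reference.

1. For each passage, plate the expressing clone and parental cells at matched densities, with replicate wells for each treatment.
2. Add 1 µM dTAG-7 or matched vehicle, keeping DMSO at 0.1% in both. Stagger the additions if necessary so that every well gets two hours.
3. Harvest onto ice and divide each sample. Stain one portion for the specific complex and another for total H-2Kb, so the antibodies cannot interfere with each other. Include a viability dye, and keep a portion as the background control for the total stain.
4. Acquire all samples with the same settings, gate on live single cells, and record median fluorescence.
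5. Subtract the complex signal of stained parental cells from that of the clone, matching treatments. Subtract the total stain's own background from the H-2Kb signal. Parental cells cannot serve as that second blank, because they carry H-2Kb themselves.
6. Divide each well's corrected complex signal by its corrected total, and average the replicates.
7. Divide the treated ratio by the vehicle ratio to get fold induction. For the share of the treated signal that depends on the degrader, calculate 100 × (1 − vehicle ratio/treated ratio).

Because the denominator is the same in both arms, it cancels from the comparison and takes none of the response with it. Plot the normalized induction against passage number, and return to an early frozen stock if it falls below your usual acceptance range.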